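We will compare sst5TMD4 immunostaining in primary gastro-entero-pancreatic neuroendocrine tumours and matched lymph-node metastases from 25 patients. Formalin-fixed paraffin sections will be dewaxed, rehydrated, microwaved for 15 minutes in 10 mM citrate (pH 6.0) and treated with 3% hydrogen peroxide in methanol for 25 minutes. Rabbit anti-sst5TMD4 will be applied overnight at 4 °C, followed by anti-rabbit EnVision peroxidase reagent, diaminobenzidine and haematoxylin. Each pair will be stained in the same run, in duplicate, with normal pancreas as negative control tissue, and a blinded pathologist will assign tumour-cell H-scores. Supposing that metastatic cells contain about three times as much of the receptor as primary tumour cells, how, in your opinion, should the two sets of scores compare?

The receptor is first cross-linked in place by formalin, so little should leave during dewaxing. Some epitopes remain masked after citrate retrieval, and some may be damaged by methanolic peroxide. Large primaries can fix more slowly than small nodes, but recovery would have to be consistently about threefold poorer in metastases to erase the difference. That is unlikely with routinely fixed pairs stained together.

Accessible receptor then binds primary antibody, which recruits the peroxidase polymer. Brown deposit could also arise here from adherent polymer or surviving tissue peroxidase. However, 25 minutes in 3% peroxide is a thorough block, EnVision avoids endogenous biotin, and residual activity lies mainly in red cells and granulocytes, which the pathologist excludes. Widespread reagent sticking should show in the normal pancreas. Background would need to rival the specific signal within tumour cells to obscure the comparison, which is improbable.

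Finally, diaminobenzidine precipitates locally and is converted into intensity grades from 0 to 3, weighted by the percentage of cells. Proportionality is lost at this stage, because faint staining rounds to zero, dense deposit saturates and the score stops at 300. The difference would vanish only if both tissues were undetectable or the primaries already stained near maximum, neither of which is suggested here.

The metastases should therefore have higher H-scores in most of the 25 pairs, with more cells staining moderately or strongly and a clear paired difference. A few ties or reversals are expected, and the scores need not differ threefold, since the ratio will probably be compressed.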